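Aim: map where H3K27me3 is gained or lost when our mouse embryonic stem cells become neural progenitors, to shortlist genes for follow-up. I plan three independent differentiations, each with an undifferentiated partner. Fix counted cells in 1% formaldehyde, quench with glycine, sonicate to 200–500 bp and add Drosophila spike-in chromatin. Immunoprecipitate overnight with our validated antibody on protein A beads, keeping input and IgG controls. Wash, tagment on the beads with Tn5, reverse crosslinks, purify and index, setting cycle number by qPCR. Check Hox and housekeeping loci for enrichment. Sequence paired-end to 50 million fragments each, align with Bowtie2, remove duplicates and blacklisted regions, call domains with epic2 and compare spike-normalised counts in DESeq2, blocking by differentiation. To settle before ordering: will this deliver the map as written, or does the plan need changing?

The step I want to examine first is tagmentation, because Tn5 prefers accessible DNA and H3K27me3 often marks compact chromatin. Could the enzyme turn a change in accessibility into an apparent change in methylation? Here it acts on fragments that have already been sonicated, captured by antibody and washed, so the antibody has done the selecting and most higher-order packing is gone. Some insertion preference will remain, but it should be similar in both cell states and largely average out across domains spanning kilobases.

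Formaldehyde can mask lysine-containing epitopes and make compact regions harder to shear. However, 1% with a glycine quench is mild for a histone mark, the fragment size is specified, and input will reveal uneven recovery. The Hox and housekeeping checks should expose a failed immunoprecipitation, bearing in mind that individual Hox genes may lose the mark during differentiation. Protein A can contribute background and binds some antibody classes poorly, but the antibody is validated and IgG measures nonspecific capture.

Next I wonder what the fly chromatin does besides providing a reference. It carries the same modification and so consumes some antibody, but that shared capture is what makes the normalisation work. Because it is added after sonication, it cannot correct earlier losses, although counted cells and retained inputs allow the mouse-to-fly starting ratio to be seen. Its value is that a global shift in H3K27me3 will not be scaled away, as it could be with library-size normalisation.

Finally, Tn5 can insert repeatedly at favoured positions, so duplicate removal might discard independent molecules. With paired ends, both positions must coincide, which should be uncommon across broad domains, and setting cycles by qPCR limits overamplification. The depth and epic2 both suit a broad mark, and blocking matches the paired design.

I would order and go ahead as planned. I am fairly confident that the remaining risks are too small to distort a map of gains and losses intended for shortlisting genes.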